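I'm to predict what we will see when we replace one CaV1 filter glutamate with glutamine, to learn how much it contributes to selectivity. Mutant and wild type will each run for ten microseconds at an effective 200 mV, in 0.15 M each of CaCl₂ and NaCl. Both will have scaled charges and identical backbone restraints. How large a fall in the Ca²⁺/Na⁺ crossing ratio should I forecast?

A mutation might ordinarily deform the pore, but the shared restraints keep both backbones in the same shape. I'm more troubled by looking for the loss of a preference while driving the system hard. A strong drive can itself defeat whatever keeps the losing competitor out. If it has already done so in the control, damaging that defence may make little visible difference.

The defence here is Ca²⁺ held in the filter by the glutamates, which stops an otherwise faster Na⁺. At 200 mV the wild-type model already passes about one of each, probably because the field weakens the block or eases bypass, though that hasn't been established. The mutant might go on to favour Na⁺, and I can't predict by how much. But I won't see a fall from high selectivity, because the control will have none. We could dismiss an important residue as a minor one.

My forecast is therefore that this comparison won't answer the question. Wild type shows its preference of roughly thirty to one at 100 mV, and both proteins need testing there. I'll match their effective voltages, using scaling factor times input field times each box's height, and ask for at least forty microseconds apiece, since wild type admits only about one Na⁺ in ten microseconds. I'll also run each without Ca²⁺. If the glutamate matters, the mutant should show weaker suppression of Na⁺ conductance by Ca²⁺, and a ratio lower than wild type's by more than the counting uncertainty.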